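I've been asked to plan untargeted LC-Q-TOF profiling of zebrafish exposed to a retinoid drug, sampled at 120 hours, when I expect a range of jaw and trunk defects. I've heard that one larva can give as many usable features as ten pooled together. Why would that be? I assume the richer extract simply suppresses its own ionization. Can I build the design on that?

The counts can indeed come out about equal, but nobody knows why. Suppression might offset the extra material, or the filters might conceal real differences in metabolites and precision. Labs also get different answers on coverage, so I need my own comparison.

My strongest reason to want singles is biological. Severely abnormal larvae have different metabolic profiles from other exposed larvae, and mixing them would erase the connection to their defects.

First I'll take about five singles and five pools of ten from one clutch, running blanks, repeat injections and dilutions for both. I'll compare which features pass, how precise they are, and whether the lipids I care about are among them.

For the exposure, each embryo gets its own well, with siblings as controls. I'll record morphology, hatching and survival, since a dose that kills few can still leave most unhatched. I'll freeze 8–12 survivors per condition in separate tubes, covering normal and deformed animals, and more if the pilot calls for pools.

Each larva will be freeze-dried, bead-milled in 500 µL of 80% isopropanol and centrifuged. I'll inject 20 µL for reversed-phase and 4 µL for HILIC. Every batch needs blanks, pooled reference aliquots at one larva equivalent, and a 50–200% reference dilution series.

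A feature stays if its reference median is at least 2.5 times the blank median, its dilution slope is positive with R² above 0.64, its reference relative standard deviation is under 60%, and it is detected in at least 80% of both dilution and biological samples. I'll divide by the batch's reference median, then by the same-clutch control median. Marking phenotypes on a principal component plot will show whether the worst defects drive the separation.

If the pilot's singles lose my lipids or measure them erratically, I'll use the smallest phenotype-matched pools that fix it. If they hold up, each replicate will be one scored larva.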